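Established stocks have gains and losses that nobody chose them for, and we tend to attribute the consequences to our experiments. Take E. coli K-12, used to attach foreign sugars to proteins. Remnants of its own defunct surface-sugar pathway can leave most of the protein bare, possibly by diverting ingredients, so the imported pathway looks feeble.

Or take cultured fly cells, in which clock proteins may creep into the nucleus late and incompletely. Some sublines probably have too little of an import factor, so what looks like a property of the clock may belong to the culture.

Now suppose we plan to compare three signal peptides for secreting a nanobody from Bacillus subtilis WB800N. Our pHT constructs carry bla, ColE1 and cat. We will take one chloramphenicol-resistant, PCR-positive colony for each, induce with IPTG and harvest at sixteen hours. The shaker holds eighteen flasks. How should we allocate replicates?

Notice that any allocation treats the host as an empty container. If it has baggage, replication just measures the consequences more precisely. As with K-12, the trouble here is a leftover, though it acts through recombination. And as with the fly cells, we would blame the molecule under study. Six flasks from a clone with reduced gene dosage would consistently condemn a good signal peptide.

You need to know that WB800N's chromosome contains a pBR322-derived plasmid, with bla, ColE1, part of tetA and disrupted cat. It supplies backbone PCR targets, and vectors can recombine there, at an unmeasured frequency, leaving resistance without free plasmid. So move to a clean host such as KO7, or schedule minipreps first. Require free plasmid and the full digest pattern, both missing from untransformed cells. Then grow three independent verified clones per peptide in duplicate, and check the plasmid again at harvest.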